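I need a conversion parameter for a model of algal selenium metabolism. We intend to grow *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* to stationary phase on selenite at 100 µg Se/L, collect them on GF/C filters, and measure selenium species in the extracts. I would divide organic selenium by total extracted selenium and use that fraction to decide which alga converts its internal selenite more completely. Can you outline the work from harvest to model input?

Your fraction depends on the wash, because selenite is in its denominator. In both algae under these conditions, repeated isotonic washing strongly reduces extract selenite, and including phosphate reduces it further. Organic selenium stays largely stable. The same cells thus look like better converters after a phosphate wash, without having converted anything more. You need the fraction under both washes.

1. Split each culture into two sets of replicate portions. Harvest at 5,700 × g for 20 minutes at 4 °C. Drop the GF/C filters, which leave more selenite, sometimes several times more, even with extra washing.
2. Resuspend one set in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Use phosphate-free saline of matching pH and osmolality for the other.
3. Spin at 3,800 × g for 10 minutes at 4 °C and discard the supernatant. Repeat until every pellet has had three washes in its own solution.
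4. Extract all pellets identically and express the peaks per recovered cell.
5. Check the selenite peak by standard addition, and list what remains as putative, wash-resistant selenite.
6. Calculate the organic fraction separately for each alga and wash.

Neither fraction establishes what was inside the cells. The selenite that washes away most likely sat in trapped medium or on surfaces, but whether phosphate displaces it from surfaces or draws it out of intact cells has not been tested. Your selenium concentration is also far above ocean levels, so keep the parameter tied to these culture conditions.

Where the model allows, use organic selenium per cell from the phosphate-washed pellets as the input, since that amount is little affected by washing. Where it requires a fraction, run it with both values and report both. Rank the algae by organic share only if their order holds under both washes.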